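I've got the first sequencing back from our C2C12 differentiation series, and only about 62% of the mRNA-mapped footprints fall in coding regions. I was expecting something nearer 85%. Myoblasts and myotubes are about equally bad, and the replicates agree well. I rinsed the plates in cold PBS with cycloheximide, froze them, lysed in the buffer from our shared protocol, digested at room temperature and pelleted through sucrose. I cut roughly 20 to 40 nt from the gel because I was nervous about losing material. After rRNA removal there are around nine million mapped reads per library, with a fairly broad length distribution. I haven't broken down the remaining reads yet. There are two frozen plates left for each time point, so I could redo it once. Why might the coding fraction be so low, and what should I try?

My best bet is that the wide gel cut admitted non-ribosomal mRNA fragments, possibly helped by incomplete digestion. The broad lengths fit, but a counting problem could give the same percentage, so keep the plates frozen until you've reanalysed.

Use one coding transcript per gene, count each read once by P-site, and give CDS priority. If that restores about 85%, it was annotation. Otherwise, plot region and frame for each read length. A periodic, CDS-rich population at 28 to 31 nt, with UTR reads at other lengths, implicates the cut. Filter to the good lengths, and a few million remaining reads will support gene-level comparisons.

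Mostly long reads with weak periodicity suggest underdigestion. Sharp, nonperiodic 3′UTR piles suggest protein-protected fragments. If the excess is instead footprint-sized and in 5′UTRs, it may be real uORF translation, perhaps enhanced by cycloheximide, and needn't prompt a repeat.

If you used micrococcal nuclease, expect broad lengths and weak frame anyway. Mild digestion with it in high salt (around 350 mM) can also leave many 3′UTR fragments, which tolerate salt but are lost with lower salt or heavier digestion. This may not hold everywhere, so check for shorter reads tapering along 3′UTRs. If that's the excess, coding-only counts should still be usable.

Redo it only if no length class looks clean. Check the shared buffer against the usual 150 mM salt and 5 mM magnesium, then titrate RNase I in the final buffer on spare C2C12 cells at one, two and four times your dose (or a standard dose, if switching enzymes) per µg RNA, for 45 minutes at room temperature. Choose the lowest dose that collapses polysomes, collect the 80S peak from a gradient to exclude smaller complexes, and cut 26 to 34 nt. Use one plate per time point, keeping the other in reserve.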